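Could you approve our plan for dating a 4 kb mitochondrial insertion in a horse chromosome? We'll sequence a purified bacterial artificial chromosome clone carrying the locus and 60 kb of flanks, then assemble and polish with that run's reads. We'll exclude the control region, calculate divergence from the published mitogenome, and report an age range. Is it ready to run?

Yes. Dating an insertion from a polished consensus can give pause, because a rare sequence may be rewritten to match a commoner one sequenced alongside it. That is probably why some whole-genome assemblies show old insertions as nearly identical to mitochondrial DNA, making them seem several times too young.

For that to happen, true mitochondrial reads must be in the input. Your clone is grown in bacteria, which have no mitochondria, and both assembly and polishing use only its reads. The horse mitogenome enters afterwards, when the consensus is already fixed.

Assemble it as usual, measure the divergence over alignments longer than 150 bp, and report your range.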